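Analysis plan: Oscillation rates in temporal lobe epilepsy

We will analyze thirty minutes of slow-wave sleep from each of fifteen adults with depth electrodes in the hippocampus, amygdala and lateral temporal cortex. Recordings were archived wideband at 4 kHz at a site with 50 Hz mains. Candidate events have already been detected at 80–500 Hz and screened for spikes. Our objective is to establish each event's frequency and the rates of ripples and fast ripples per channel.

Frequency will be measured on unfiltered data, with a search extending below the detection band. This is necessary because short gamma oscillations are spectrally broad enough to be detected, pass spike screening, and would otherwise inflate ripple rates.

Measurement. A Stockwell transform will be applied to a one-second raw window centered on each candidate. The filtered trace will supply only the Hilbert envelope, at whose maximum we will locate the spectral peak within 60–500 Hz. Peaks above 500 Hz will prompt artifact review.

Acceptance. The trough is defined as the lowest power between 40 Hz and the peak. Throughout the envelope's half-maximum width, the trough-to-peak ratio must be below 0.8, and the ratio of the peak to the nearest maximum below the trough must exceed 0.5. These limits have little validation and will be calibrated against visually reviewed events.

Reporting. Every channel will receive gamma (below 80 Hz), ripple (80 to under 250 Hz) and fast ripple (250–500 Hz) rates. Gamma is retained because it may also mark epileptic tissue.

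Checks. We will report each patient's gamma fraction and inspect frequency histograms for truncation at the search floor.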